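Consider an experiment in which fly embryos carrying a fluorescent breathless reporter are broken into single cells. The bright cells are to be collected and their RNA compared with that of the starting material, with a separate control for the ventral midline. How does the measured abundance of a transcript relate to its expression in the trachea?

Measured abundance sums each tissue's expression, x, weighted by its RNA share, f:

signal = f(trachea)x(trachea) + f(midline)x(midline) + Σ f(other)x(other).

A midline control addresses only the second term. For btl-enh-RFP-moe at pooled stages 11–16, under one protocol, the third remains substantial and trachealess merely doubles, roughly.

A tissue-specific marker's sorted-to-unsorted ratio estimates how that tissue's share changes. Therefore, measure pilot ratios by qPCR. Trachea should rise strongly, while amnioserosa, lateral ectoderm, endoderm and mesoderm approach zero. Otherwise, try a more specific label and narrower gate, an unproven remedy, and remeasure before profiling.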